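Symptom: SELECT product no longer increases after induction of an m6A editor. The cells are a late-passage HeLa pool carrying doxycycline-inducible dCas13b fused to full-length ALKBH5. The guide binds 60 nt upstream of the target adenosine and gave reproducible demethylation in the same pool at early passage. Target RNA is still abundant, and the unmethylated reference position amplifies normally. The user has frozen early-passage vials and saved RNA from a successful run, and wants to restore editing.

How far from its guide an editor can demethylate depends on the construct. Inactive LwaCas13a with a short linker to the ALKBH5 catalytic domain has very little reach, and a flat SELECT result with a flanking guide calls for a new spacer covering the adenosine. Here the editor is full-length ALKBH5 on dCas13b, which can act at a distance and has already done so with this guide. Keep the guide and follow the ordinary checks for a system that has stopped working.

1. Test the assay. Rerun the saved RNA beside the new samples. Subtract the reference position's Ct from the target's Ct to obtain ΔCt, then subtract uninduced from induced ΔCt to obtain ΔΔCt. Relative product is 2^(−ΔΔCt), and values above 1 indicate reduced methylation. If the saved RNA has also lost its response, check its integrity and replace the probes, polymerase and ligase.

2. Test induction. Prepare fresh doxycycline, treat for the period that worked before, and blot for the fusion in induced and uninduced cells. Inducible transgenes often become silenced during long culture. Strong expression without doxycycline can also erase the difference between samples.

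3. Test guide expression by RT-qPCR, and confirm that selection for its cassette has been maintained.

4. Thaw an early vial and run it beside the current pool. Include a non-targeting guide and, if available, the same targeting guide with a demethylase-dead fusion.

5. If only the early cells respond, replace the culture and set a passage limit. If neither responds despite good expression and a working assay, check that the site is still methylated under the present growth conditions.

Count a return to the earlier level of partial demethylation as success. Complete removal is not expected.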